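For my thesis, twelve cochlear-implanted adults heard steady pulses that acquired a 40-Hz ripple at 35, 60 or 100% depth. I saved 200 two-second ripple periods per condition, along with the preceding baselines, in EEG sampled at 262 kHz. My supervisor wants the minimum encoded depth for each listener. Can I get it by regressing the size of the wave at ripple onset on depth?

These recordings combine a brief cortical reaction to change, continuing neural locking to the ripple, and implant artifact. The first usually disappears below full depth while locking continues, so your regression would overestimate thresholds or fail.

Test the locking instead. Interpolate across pulses at the opposite mastoid, referenced to Cz, before filtering. Verify each listener with additional full-depth runs at 34, 37, 40 and 43 Hz: neural phase lag rises roughly 100–160° across that span, whereas artifact stays flat. Then run Hotelling's T² on the ripple periods' 40-Hz Fourier coefficients, reporting the lowest significant depth as an upper bound.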